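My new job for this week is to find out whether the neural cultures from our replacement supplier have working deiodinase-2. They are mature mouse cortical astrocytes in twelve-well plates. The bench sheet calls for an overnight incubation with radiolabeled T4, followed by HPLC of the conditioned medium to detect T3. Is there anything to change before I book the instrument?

Sampling medium is the standard approach, and its weakness is that it sees only T3 that leaves the cells. In some young human cerebral organoids, it misses deiodinase-2 that a sonicate reveals. These plates hold mature astrocytes, though, and those do release their T3, so the medium is a sound place to look. I'll use freshly purified tracer, include wells without cells, and read the T3 peak against that background. The bench sheet can stay as written, and I'll book the HPLC.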